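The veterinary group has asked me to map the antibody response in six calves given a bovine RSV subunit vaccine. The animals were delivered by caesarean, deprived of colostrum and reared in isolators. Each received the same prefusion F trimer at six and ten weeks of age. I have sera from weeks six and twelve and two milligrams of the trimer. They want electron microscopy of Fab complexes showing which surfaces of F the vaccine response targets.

My first question is whether anything could have primed these animals before the vaccine did. In cattle with earlier infections, a dose might recall antibodies that prefer a field strain, and their Fabs might slip off the vaccine protein before reaching the grid. I would then want F from those earlier strains too. But these calves were reared in isolators, and without colostrum they do not even have maternal antibodies. The only F they have met is the one in my freezer, so that is all I need.

I will digest IgG from each bleed and leave about 500 µg with 10 µg of trimer at room temperature for 16–20 hours. Size exclusion comes next, followed by prompt staining at about 20 µg/mL on the same schedule for every sample. With 100,000–400,000 particles each, I can estimate occupancy and classify in three dimensions to distinguish neighboring sites.

Week six serves as the negative control. Whatever appears at week twelve goes into the report as vaccine induced, and the remaining sites go in as undetected.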